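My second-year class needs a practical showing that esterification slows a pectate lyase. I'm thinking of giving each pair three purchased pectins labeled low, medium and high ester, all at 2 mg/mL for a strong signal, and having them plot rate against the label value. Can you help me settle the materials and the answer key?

Pilot it first, since that plot could come out flat or backward. Concentrated substrate hides preferences when Km differs much more than Vmax, and shorter chains seem to explain why fragmented products often react faster.

Have methylation and size measured, and choose high-molecular-weight pectins near 0, 55 and 80% methylation. Run curves from 0.01 to 2 mg/mL, adding a sonicated portion with unchanged methylation to test for size sensitivity. If the ester trend survives allowing for size, give students those lots at both 0.1 and 2 mg/mL, and write the key from your pilot.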